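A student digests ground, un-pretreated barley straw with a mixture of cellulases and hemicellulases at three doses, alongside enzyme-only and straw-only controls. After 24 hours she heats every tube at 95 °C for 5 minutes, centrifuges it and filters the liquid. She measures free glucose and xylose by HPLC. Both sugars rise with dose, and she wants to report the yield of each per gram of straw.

**Question 1. When can this way of stopping a digest distort the results?**

It can do so when liquid from un-pretreated biomass is profiled with cell wall antibodies. A few minutes of heating can remove much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably because the glycans precipitate with attached proteins. Such liquid should be chilled, clarified and frozen unless heated and unheated controls agree.

**Question 2. Does that concern affect her measurements?**

No, it does not. Although her straw is un-pretreated, she is measuring free monosaccharides by HPLC. These are not attached to protein, and they stay dissolved when proteins precipitate. Heating also serves her well by stopping hydrolysis before the vials wait in the autosampler.

**Question 3. How should she obtain her yields?**

She should use the data as they stand. For each sugar, she subtracts the concentrations in the matching enzyme-only and straw-only controls, multiplies by the digest volume and divides by the dry mass of straw, allowing for any dilution. The digests do not need repeating.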